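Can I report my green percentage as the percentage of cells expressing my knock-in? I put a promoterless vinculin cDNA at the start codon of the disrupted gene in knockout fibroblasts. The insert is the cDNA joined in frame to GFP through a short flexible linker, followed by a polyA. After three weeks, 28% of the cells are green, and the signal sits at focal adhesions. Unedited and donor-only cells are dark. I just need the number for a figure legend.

Counting green cells is the usual approach, and its flaw appears when GFP has its own promoter downstream of the cDNA. In that layout, cells can glow while making essentially none of the intended protein, even with a polyA separating the two. Your insert has no such promoter. GFP is part of the vinculin molecule, so the fluorescence comes from the protein you want to count. Gate on live single cells, set the threshold with your dark controls, and report 28% as expressing vinculin-GFP. You have no reason to change the donor.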